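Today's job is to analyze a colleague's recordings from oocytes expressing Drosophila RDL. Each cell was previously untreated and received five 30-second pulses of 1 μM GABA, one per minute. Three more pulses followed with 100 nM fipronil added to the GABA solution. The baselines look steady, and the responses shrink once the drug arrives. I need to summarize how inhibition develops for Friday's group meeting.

Is there any reason not to read this as ordinary progressive block? That reading can fail when an allosteric antagonist potentiates on first contact. Lotilaner does so when it reaches unexposed fly RDL together with low GABA, giving an enlarged first peak before later ones are inhibited.

The receptor and schedule here are the same, but the drug is fipronil. It inhibits from the first pulse under these conditions, so I can use the usual analysis without allowing for an overshoot.

I will subtract the holding current and measure each response at its peak and at 30 seconds. Each value becomes 100 × test current / matching current in the fifth control pulse. Then I will plot the mean and spread across cells against pulse number.

I expect a modestly reduced first peak, deeper block by the end of that pulse, and a smaller second peak. On Friday I will describe the shrinking responses as inhibition that begins on first application and builds with further exposure.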